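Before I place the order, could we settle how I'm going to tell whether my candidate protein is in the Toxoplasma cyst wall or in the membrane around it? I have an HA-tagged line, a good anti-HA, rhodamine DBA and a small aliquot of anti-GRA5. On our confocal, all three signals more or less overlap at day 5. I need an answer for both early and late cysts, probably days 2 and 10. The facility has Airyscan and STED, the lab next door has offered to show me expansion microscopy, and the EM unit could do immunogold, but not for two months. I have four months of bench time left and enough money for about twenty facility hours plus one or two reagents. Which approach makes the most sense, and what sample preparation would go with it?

I'd use ultrastructure expansion microscopy with Airyscan. Fourfold expansion gives roughly 40 nm resolution, with less optimization than three-colour STED.

- Fix day 2 and day 10 coverslips in 4% PFA for 20 minutes, follow your neighbours' protocol, and stain after denaturation.
- Pilot day 10 first, checking that cysts expand evenly and that HA, GRA5 and DBA staining all survive. Optimize with HA and DBA to spare the anti-GRA5.
- Compare HA with GRA5 (membrane) and DBA (wall) in perpendicular line profiles across 10 to 15 cysts per age, with an untagged control.

Spend the money on gel reagents and any missing secondary, and screen on your own confocal. If expansion fails, try two-colour STED. Book immunogold now as well, because the thin day 2 wall may remain unresolved.

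For unexpanded samples, give 0.01% saponin for 10 minutes, then stain without detergent, since continued exposure can strip GRA5, and possibly your protein, from mature cysts, mimicking relocalization. Day 2 DBA staining needs more access, so compare continuous saponin at both ages.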